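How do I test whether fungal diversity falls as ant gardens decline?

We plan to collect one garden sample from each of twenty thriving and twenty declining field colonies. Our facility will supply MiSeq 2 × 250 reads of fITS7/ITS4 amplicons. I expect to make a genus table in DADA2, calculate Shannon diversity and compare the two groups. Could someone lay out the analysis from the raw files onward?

Read quality in these data depends on which fungus the read came from. In ant gardens, Trichoderma forward reads worsen suddenly around base 125, and samples rich in Meyerozyma do so around base 200. Standard filtering and merging can delete either genus, even where it dominates.

That could reverse your answer. Suppose a garden is 80% Trichoderma, with four other genera at 5% each. Its Shannon index is about 0.78. Without Trichoderma, the four appear at 25% each and the index becomes 1.39, so an overrun garden looks diverse. The first step below therefore matters most.

1. Window-trim the raw reads of all forty samples:

   `trimmomatic PE R1.fq.gz R2.fq.gz R1_paired.fq.gz R1_single.fq.gz R2_paired.fq.gz R2_single.fq.gz SLIDINGWINDOW:5:20`

   You can expect some four fifths of Trichoderma pairs to merge after this, against next to none without it. Simply raising maxEE probably won't help, as the bad tails also prevent merging.

2. Remove primers from the two paired output files, for example with cutadapt.

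3. Run filterAndTrim with truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50.

4. Learn error rates, denoise, merge, remove chimeras and assign taxonomy.

5. Repeat the processing without step 1 for a handful of samples with the lowest raw-to-merged retention and one unremarkable sample. Compare merged counts by genus to see what trimming recovers. Compare variant lengths too, because trimming can remove the overlap of long amplicons. If those go missing, lighter trimming or concatenation is the first thing to try.

6. Sum the trimmed counts by genus and subsample to a common depth. For each garden, calculate H = −Σ p ln(p), where p is each genus's share of the reads.

7. Compare the twenty values in each group with a Wilcoxon rank-sum test.

Report that comparison from the window-trimmed table, and give the trimming setting in your methods.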